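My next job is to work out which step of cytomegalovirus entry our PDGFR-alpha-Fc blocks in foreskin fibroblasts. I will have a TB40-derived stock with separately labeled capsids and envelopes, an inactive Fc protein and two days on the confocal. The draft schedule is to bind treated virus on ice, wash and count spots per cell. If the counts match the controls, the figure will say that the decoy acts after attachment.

Equal counts on ice wouldn't justify that figure. At 37°C this decoy halves the particles fibroblasts retain, and it also cuts the penetrated fraction to about a quarter. The evidence that it spares cold binding is thin and comes from unmatched conditions, so I need warm and cold counts side by side.

I'll use one stock and dose, preincubated for two hours with decoy, buffer or inactive Fc. Two sets of coverslips get 20 and 90 minutes on ice. Two more get 20 minutes at 37°C. I'll fix one warm set immediately, and the other after 100 more minutes in medium containing the same treatment. I'll count every particle per cell and separately score envelope-free capsids as penetrated.

If the deficit appears only after the chase, I'll report detachment or degradation after binding. If it shows on ice at 20 minutes but not 90, I'll shorten our cold assay. If it is immediate and only in the warm, the figure will show impaired attachment that ice misses, alongside the penetration defect.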